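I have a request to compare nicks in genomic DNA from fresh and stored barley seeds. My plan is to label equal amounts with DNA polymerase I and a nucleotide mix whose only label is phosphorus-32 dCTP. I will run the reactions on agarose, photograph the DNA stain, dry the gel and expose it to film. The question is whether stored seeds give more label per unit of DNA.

Ordinarily I would let the gel separate DNA from free nucleotide and read the genomic band as incorporation, a habit that has a flaw when the label is near-infrared dUTP. Those stocks can contain fluorescent impurities that run at or near the DNA. Experience is limited, but on 1% agarose-TBE this happens consistently with CF680R-dUTP and with some batches of Atto680-dUTP. With either, I would test each batch in an unpurified reaction lacking polymerase. I would use a P30 spin column routinely for CF680R, and for Atto680 if the background mattered beside my faintest sample.

My label, though, is phosphorus-32. No dye-dUTP enters the tube, and the film records radioactive decay. Fluorescent impurities have no route into that measurement, so they give me no reason to add a column or screen dye batches.

I'll keep the normal controls for radiolabeling, load the stopped reactions directly, and run the free nucleotide well clear of the DNA. Then I'll quantify an unsaturated exposure, normalize each band to its DNA, and compare stored seeds with fresh.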